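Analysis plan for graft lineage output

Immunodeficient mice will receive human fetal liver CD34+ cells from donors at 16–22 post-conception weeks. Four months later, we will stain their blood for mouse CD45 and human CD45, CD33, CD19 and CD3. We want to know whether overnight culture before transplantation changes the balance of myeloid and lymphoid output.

The customary first choice is to score human CD45+CD33+ cells as myeloid, and it is correct here. CD33 misleads when applied to the fetal liver CD34+ cells themselves, where it is broadly expressed, does not establish commitment, and should by default stay out of depletion cocktails. The cells in these blood samples will be their mature progeny.

We will therefore gate live human CD45+ singlets, report the CD33+ percentage as myeloid output alongside the CD19+ and CD3+ percentages, and compare cultured with uncultured grafts within each donor.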